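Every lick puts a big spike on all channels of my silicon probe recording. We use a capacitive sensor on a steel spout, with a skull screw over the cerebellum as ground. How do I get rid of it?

The capacitive sensor is the likeliest cause, because it drives current through the mouse whenever the tongue touches the spout. The most reliable fix is to replace it with an infrared beam or camera.

To confirm, record licking with the sensor fully disconnected. If the spikes vanish, you have your answer. If they persist, suspect the junction potential between tongue and steel, and use a plastic or glass spout, keeping the water line isolated from grounded metal. I'd make both changes together anyway. Avoid grounding the steel spout, which can worsen things.

If artifacts also appear when the mouse licks with the spout out of reach, they come from muscle or movement. Muscle gives ragged bursts, which a cerebellar screw readily picks up from the neck. Check that the screw is firm and touches the dura, secure the wires, and if reference and ground are bridged, separate them and use a probe site or second screw as reference.

For existing recordings, interpolate across each artifact, usually a few milliseconds at contact and release, before filtering so that it doesn't ring. Then high-pass at 300 Hz and subtract the median across channels. Treat saturated stretches as missing, and inspect the waveforms of any tightly lick-locked units. For LFP, exclude the affected periods, since median subtraction also removes real signal.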